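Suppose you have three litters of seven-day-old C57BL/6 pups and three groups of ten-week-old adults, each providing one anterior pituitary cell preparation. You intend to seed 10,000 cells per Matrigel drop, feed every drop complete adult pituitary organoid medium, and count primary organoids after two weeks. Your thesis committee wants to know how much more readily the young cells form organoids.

**1. Why could this design mislead you?**
Complete medium lowers the pups' yield without detectably changing adult yield, obscuring an advantage that can reach roughly fortyfold.

**2. What should you add?**
Split every preparation between complete medium and a reduced one: supplemented serum-free base with 200 ng/ml RSPO1, 50 ng/ml EGF, 10 µM SB202190 and 100 ng/ml cholera toxin.

**3. What should the committee see?**
Show both media, giving organoids per cell and per SOX2-positive cell seeded, since pups start with proportionally more stem cells. Base your conclusion on reduced medium.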